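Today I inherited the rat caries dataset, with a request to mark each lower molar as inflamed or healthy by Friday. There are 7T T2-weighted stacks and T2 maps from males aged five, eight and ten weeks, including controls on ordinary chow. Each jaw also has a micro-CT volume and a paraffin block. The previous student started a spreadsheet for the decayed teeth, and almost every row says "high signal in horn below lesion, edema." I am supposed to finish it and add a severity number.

What catches my eye is that the supposed edema sits in the horn, and nobody has scored the controls. Sound rat horns are routinely bright without inflammatory cells, so this rule would make almost every healthy molar positive. Moderate caries looks much the same despite sparse inflammation. I need to start again.

I will stage lesions independently on micro-CT as reaching middle-third dentin, inner-third dentin or pulp. The five-week scans get a separate analysis because their apices may still be open. Then comes the essential job of mapping normal horn brightness in sound teeth at each age.

Against that map, I will read adjacent slices. Brightness confined to the horn goes down as "indistinguishable from normal." Extension through the coronal pulp suggests spreading inflammation, most likely under inner-third lesions. A dark zone around an exposure suggests severe inflammation, and I must not mistake it for recovery.

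For a number, I will divide maximum pulp intensity beneath the lesion by maximum deep masseter intensity in the same slice. Stray dentin would drag a mean down. The region must stay local so that bright neighboring pulp cannot hide a dark zone, and the T2 maps will tell me whether the muscle is stable across animals and ages. Pulp elsewhere in the tooth is a poor reference, being naturally dimmer and possibly inflamed. I expect the ratio to fall at exposures without separating the other stages.

If they want a cutoff for spread, I can try the fraction of coronal pulp above a muscle-normalized threshold, taking the threshold and normal range from controls. That measure is unvalidated, and held-out sound teeth must come out negative.

Last, I will section the blocks. CD43- and CD68-positive cells should be absent from sound horns, follow the spreading brightness and accumulate in dark zones, where I also expect MMP9. The evidence for these patterns is thin and their diagnostic accuracy is unknown, so any call of early pulpitis will rest on histology.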